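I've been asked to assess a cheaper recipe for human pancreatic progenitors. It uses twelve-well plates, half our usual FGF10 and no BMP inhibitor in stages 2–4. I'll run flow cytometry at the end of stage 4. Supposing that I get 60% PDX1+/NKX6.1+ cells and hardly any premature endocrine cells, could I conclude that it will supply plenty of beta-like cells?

I would be reading future performance from present appearance. Cells can keep the outward signs of readiness while lacking something that only the next step demands. Drug-arrested Leishmania parasites can exclude a death stain and stay fluorescent, yet mostly fail to regrow after washout.

My two transcription factors are like that stain, and endocrine induction is like the washout. Any error would be optimistic, and we might adopt a recipe that produces almost nothing.

So I couldn't conclude it. Without BMP inhibition, an intestinal program can sit within the double-positive population and accompany very poor yield, though it isn't proven to be the cause. Scarce premature endocrine cells don't exclude this.

I'll co-stain CDX2 and find its frequency among PDX1+/NKX6.1+ cells, since total CDX2 can be substantial in productive cultures. If co-expression is high, I'll try 50 ng/mL Noggin through stages 2–4. A low value won't settle things, because early LDN193189 achieves that without Noggin's improvement in differentiation. My verdict will wait for C-peptide+/NKX6.1+ yields beside our current recipe.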